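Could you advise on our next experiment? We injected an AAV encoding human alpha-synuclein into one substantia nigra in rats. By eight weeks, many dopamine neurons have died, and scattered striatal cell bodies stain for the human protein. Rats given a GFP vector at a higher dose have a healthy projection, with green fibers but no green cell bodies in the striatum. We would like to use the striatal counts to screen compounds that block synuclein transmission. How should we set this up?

Co-inject the GFP vector with your damaging synuclein dose before screening anything. Dying terminals may release AAV that transduces striatal neurons, which then make synuclein themselves. This could explain every cell you counted. Your GFP rats had intact axons, so their negative result cannot favor protein transfer at any dose.

Run four groups: toxic synuclein, subtoxic synuclein, GFP alone, and GFP plus toxic synuclein. Match capsid, promoter and survival time, and equalize total particles between the GFP groups. Calculate nigral survival as 100 × injected-side count / opposite-side count, and stain specifically for dopamine terminals.

If green striatal cell bodies appear only with degeneration, treat the spread as nonspecific. Synuclein appearing alone, despite degeneration and sensitive GFP detection, supports transfer.

Evidence for vector release is indirect, and leaked GFP could also be taken up. Check for transgene RNA by in situ hybridization and for vector genomes in isolated striatal neurons, since homogenates include incoming axons.

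When you screen, report survival for every compound. Simply protecting the projection could lower your counts.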